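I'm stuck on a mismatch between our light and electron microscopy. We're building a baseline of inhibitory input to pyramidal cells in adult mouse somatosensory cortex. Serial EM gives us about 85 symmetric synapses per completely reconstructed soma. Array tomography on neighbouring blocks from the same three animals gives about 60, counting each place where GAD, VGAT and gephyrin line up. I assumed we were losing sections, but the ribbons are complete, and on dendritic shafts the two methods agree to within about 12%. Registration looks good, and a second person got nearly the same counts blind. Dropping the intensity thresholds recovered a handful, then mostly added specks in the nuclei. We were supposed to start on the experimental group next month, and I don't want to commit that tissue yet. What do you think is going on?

My best bet is that requiring gephyrin is excluding real synapses. On cortical pyramidal somata, perhaps a fifth to a third of inhibitory synapses, especially small ones, can lack detectable gephyrin, while fewer do on dendrites. That would explain your 30% gap, the better agreement on shafts, the reproducible counts and the failure of lower thresholds. Evidence on how widely this holds is mixed, so confirm it in your tissue.

I'd check these in order, starting with data you already have:

1. Recount GAD/VGAT boutons touching the soma with gephyrin hidden, using a shifted channel as a chance control. If 60 rises towards 85, stain spare ribbons for synapsin and GABA-A receptor α1 or gamma2 as well, since some boutons will belong to neighbouring cells. Require GAD, VGAT and synapsin on two consecutive sections, with receptor facing the soma on at least one.
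2. Test for merging. A basket bouton can make several junctions, which array tomography, with roughly 200 nm lateral resolution, can merge. Recount several EM somata by bouton, then by grouping junctions separated by less than about 250 nm. If 85 falls towards 60, count distinct postsynaptic peaks within each VGAT profile, or report boutons with both methods.
3. Recount without GAD, since CCK/CB1 basket terminals can be low in GAD67. A jump calls for a GAD65/67 antibody or a VGAT/receptor definition.
4. Make sure the somata are comparable. Differences in layer, cell size or where the soma ends could produce this gap. Compare synapses per unit surface area, using the same boundary for the proximal dendrites and axon hillock.

If none of these closes the gap, image a few somata by fluorescence and then by scanning EM on the same sections, provided your embedding preserves enough ultrastructure. You can then classify each missed synapse as merged or unlabelled.

The recounts and restaining should take a week or two, so next month remains realistic. I'd hold the experimental tissue until they're done, and avoid applying a 1.4-fold correction, because the gephyrin-positive fraction varies between cells and your manipulation could itself change marker expression or junctions per bouton. When you do start, report appositions, receptor-confirmed synapses and the gephyrin-positive fraction separately, and keep a neighbouring EM block from every animal so you can check the ratio in both groups.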